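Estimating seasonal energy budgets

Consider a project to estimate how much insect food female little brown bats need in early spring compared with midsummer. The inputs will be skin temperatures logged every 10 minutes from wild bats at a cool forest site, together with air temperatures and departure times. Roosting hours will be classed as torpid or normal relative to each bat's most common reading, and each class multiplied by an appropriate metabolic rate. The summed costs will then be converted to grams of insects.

Begin by plotting every bat's trace and confirming that her reference temperature lies on a warm plateau, above about 32°C. Include air temperature and departures, and mark the mode, pre-departure reading and 80th percentile.

At a cool site, some wild female little brown bats, including early-season ones, stay cold for days or until departure. Their references fall, and cold hours are classed as normal. Charging torpid hours at the warm rate inflates food requirements and can distort the seasonal comparison. The 80th percentile is a usable alternative, but it too sinks unless more than about a fifth of readings are warm.

Keep the mode when all three references are warm. When only some are, use a warm one and report the budget under each choice. Score torpor as at least two consecutive readings more than 3°C below the reference. When none is warm, check attachment and remove faulty readings, then first try a reference from any warm spells. Flag bats that have none.

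Present daily minimum skin temperatures, which avoid cutoffs though not tag error, and calculate food requirements with and without flagged animals.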